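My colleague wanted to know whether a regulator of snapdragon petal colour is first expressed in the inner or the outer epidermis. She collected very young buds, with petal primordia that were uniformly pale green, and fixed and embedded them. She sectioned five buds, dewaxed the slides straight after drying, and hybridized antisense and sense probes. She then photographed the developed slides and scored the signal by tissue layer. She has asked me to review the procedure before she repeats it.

The procedure is suitable as it stands. With a petal colour gene, I do consider whether anything should be recorded before dewaxing. In pigmented snapdragon tissue, magenta and yellow can persist in wax sections and vanish during subsequent processing. When the aim is to compare expression with a colour boundary, dewaxing without taking photographs throws away the best reference.

Here, however, the primordia were uniformly pale green at collection. They had no magenta or yellow pattern for the wax to preserve. Her reference is the position of the two epidermal layers, which remains visible after hybridization. Photographs in wax would add nothing to that comparison, and she can repeat the work in the ordinary way.

1. Collect buds at the same stage and record their sizes. Fix them promptly, then dehydrate and embed them.
2. Cut longitudinal sections that include the centre of the bud, so that the inner and outer petal surfaces can be told apart. Mount and dry them.
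3. Assign neighbouring sections to the antisense and sense probes.
4. Dewax, rehydrate, pretreat, hybridize and wash according to the standard protocol. Develop both sets for the same length of time.
5. Photograph the finished slides at matching settings, with an overview for orientation and close-ups that resolve the cell layers.
6. Identify the inner epidermis as the surface facing the stamens and carpels. Score each layer against the sense control, leaving out places where an oblique cut makes the layers ambiguous.
7. Confirm that the pattern agrees between consecutive sections and between buds.

Her conclusion should state which layer contains detectable transcript at the stage sampled. To say that expression begins there, she should also examine slightly younger buds, which can go through exactly the same routine.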